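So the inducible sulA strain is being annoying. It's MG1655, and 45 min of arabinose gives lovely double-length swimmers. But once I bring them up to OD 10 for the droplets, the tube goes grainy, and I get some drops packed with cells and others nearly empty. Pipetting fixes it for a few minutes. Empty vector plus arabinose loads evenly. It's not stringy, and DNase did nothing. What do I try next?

Try the construct in a Δflu background. Grains that reform after pipetting and ignore DNase most likely come from antigen 43, MG1655's self-binding adhesin. Elongation with cephalexin can greatly increase this clumping, and sulA may do the same, though that needs checking.

First, gently dilute some grainy suspension a hundredfold and look under the microscope. Surviving clumps point to adhesion, while immediate dispersal suggests the third cause below.

1. If it's antigen 43, deletion should give even loading without harming swimming. Confirm both after induction at OD 10, and use Δflu for your empty vector control too. P1 transduction from the Keio flu mutant takes about a week, provided your plasmid leaves kanamycin available. Expression is phase variable, so meanwhile screen six colonies for one that stays smooth after induction.
2. Type 1 fimbriae are the next candidate. Add 1% methyl α-D-mannoside to an aliquot today, and if it helps, keep it in the buffer or delete fimA.
3. Dense swimmers can also gather through chemotaxis or bioconvection. Wash into fresh buffer and keep the suspension shallow, aerated and gently stirred.

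To get droplets this week, hold the cells dilute, concentrate at the last moment and emulsify within a minute or two of mixing, using short tubing if it's a chip. Use a wide-bore tip, because repeated hard pipetting shears flagella. If loading is still uneven, drop to OD 5 or induce for 30 minutes.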